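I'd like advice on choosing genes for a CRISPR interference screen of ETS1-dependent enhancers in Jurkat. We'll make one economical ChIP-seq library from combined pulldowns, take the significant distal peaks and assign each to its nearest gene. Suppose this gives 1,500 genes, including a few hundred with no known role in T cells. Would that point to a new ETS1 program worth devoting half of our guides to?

The usual first move would be pathway analysis on those genes, but it would inherit every bad peak behind them. Your result would not yet establish a new program. In shallow, pooled ETS1 data from Jurkat, about a quarter of peaks passing a 1% FDR sit outside a primary CD4+ T cell DNase map. Almost all are distal, so their share of your list would be higher still, and they largely fail ChIP-qPCR. They are probably mostly false calls, although they may also be weak enough for a stricter score cutoff to remove.

Settle the peak list before ordering guides.

1. Fetch a primary CD4+ DNase map and mark whether each peak's best window of about 250 bp directly overlaps a sensitive region. Note which surprising genes depend entirely on outside peaks.
2. Keep everything for now, and compare the scores of inside and outside distal peaks.
3. Pick about ten distal outside peaks covering their range of scores, then ten distal inside peaks matched to them. This matters most, since comparing strong inside peaks with weak outside ones cannot tell you which filter to use.
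4. Prepare two fresh ChIPs and measure all twenty sites, plus two negative control regions, by qPCR. Normalize to input and average across ChIPs. Twofold or more over the control mean is a pass.
5. Choose the rule. Where only inside peaks pass, retain overlapping peaks, expecting most but not all to be real. Where passing follows score in both groups, or both mostly fail, use a stricter cutoff. Where outside peaks often pass irrespective of score, switch to a Jurkat map, which can reveal sites open only in the line.

Spare any individual peak that repeats in independent ChIPs and vanishes on ETS1 depletion, whatever the borrowed map says. Then redo the gene assignments, and give guides to the unexpected genes that still have a supporting peak.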